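When we borrow a deadline from something quick, my dear student, we risk mistaking lateness for failure.

Leaves engineered to make the plastic PHB in their cytosol show none when fluorescent reporters are brightest, around day four. The polymer probably just accumulates slowly, for it is measurable at day thirteen after a second delivery of the genes.

Mouse stem-cell models of the blood-brain barrier look leaky after two days, when many human versions are tightest. Nobody knows why, but they need about a week to seal. In each case, sound material fails a premature test.

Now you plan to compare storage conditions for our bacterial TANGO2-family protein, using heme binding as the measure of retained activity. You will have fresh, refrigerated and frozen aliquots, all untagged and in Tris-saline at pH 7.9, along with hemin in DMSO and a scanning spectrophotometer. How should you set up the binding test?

Any pass-or-fail test needs a stopping time, and slow successes beyond it get counted as failures. Your aliquots are the leaves, and bound heme their product. With the customary scan inside an hour, even fresh protein could look spoiled, and you would throw away good stocks.

The Soret peak of such a protein can take over four hours to emerge with ferric hemin. Reductant hastens and strengthens it, which those examples could not have told you, and which may reflect a preference for ferrous heme.

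Begin with fresh protein and hemin, 10 µM each, with and without 5 mM fresh DTT. Follow them for six hours in the dark at 20 °C, subtracting matched hemin-only and protein-only controls. Choose the better condition, find where 412 nm absorbance plateaus, and compare all aliquots at that time.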